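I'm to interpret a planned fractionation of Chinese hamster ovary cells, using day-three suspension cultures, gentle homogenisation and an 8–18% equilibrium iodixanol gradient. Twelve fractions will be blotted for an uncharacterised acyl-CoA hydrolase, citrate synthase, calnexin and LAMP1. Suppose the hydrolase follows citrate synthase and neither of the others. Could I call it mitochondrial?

I would be inferring identity from travelling together. That excludes only those alternatives that the method would have sent elsewhere, and particles of similar density settle together whatever else distinguishes them.

Peroxisomes are the unmarked alternative here. They can sit near mitochondria in this gradient in human cells, so I might mislabel a peroxisomal enzyme. I could claim only that the result is compatible with mitochondria.

Finely stepped pelleting of a gentle lysate can pull those two profiles apart, probably by size. Results vary across labs, and hamster cells need their own check, so I'll add the peroxisomal marker PMP70 to the blots. If it overlaps citrate synthase, I'll clear fresh lysate at 200 × g and take nine pellets up to about 120,000 × g, plus supernatant. I'll assign the hydrolase only if the markers diverge and it follows one of them.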